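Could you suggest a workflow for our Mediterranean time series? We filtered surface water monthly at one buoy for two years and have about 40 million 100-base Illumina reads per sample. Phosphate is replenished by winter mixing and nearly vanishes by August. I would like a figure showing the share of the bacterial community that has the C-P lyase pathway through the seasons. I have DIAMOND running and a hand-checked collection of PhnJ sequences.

Most people would begin by dividing phnJ hits by a housekeeping gene and plotting the result by month. That curve could mislead you. With excellent references and carefully set thresholds, phnJ can still give about ten times the abundance of a gene it cannot work without, and can rise while that gene falls. The probable cause is that 33-residue fragments of other proteins pass as matches. If carriers are scarce in winter, those months would be inflated most, shrinking your seasonal contrast.

Build the figure on agreement among subunits.

First, add references for phnI and phnM. Verify that both accompany phnJ in sequenced carriers, and record average copy numbers, since phnM often has extras.

Second, run a separate search for each gene and compute:

Fraction of cells = (hits ÷ length ÷ average copies per carrier) ÷ S

Here S is the average of hits ÷ length over several universal single-copy genes.

Third, compare the three fractions on every date. They should match to within roughly the counting error and the spread of your single-copy genes.

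Fourth, list the best-hit taxa for each gene in each season. Distrust groups that supply many reads to one subunit and none to another, and recompute from groups found for all three.

Fifth, track down any surplus. Try stricter identity, query a general protein database, see whether reads stack on one stretch of a reference, and examine flanking genes on contigs. Convergence is your sign of success.

Sixth, test seasonality gene by gene and require unanimity, because the same doubtful taxa can drive two curves.

Finally, plot all three. Where gaps persist, lean provisionally toward the lower curves with sensible taxonomy, but check their reference coverage, since a thin database undercounts. Your inflated gene need not be phnJ. Label the figure as genetic capacity, because DNA cannot show that the pathway is in use.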